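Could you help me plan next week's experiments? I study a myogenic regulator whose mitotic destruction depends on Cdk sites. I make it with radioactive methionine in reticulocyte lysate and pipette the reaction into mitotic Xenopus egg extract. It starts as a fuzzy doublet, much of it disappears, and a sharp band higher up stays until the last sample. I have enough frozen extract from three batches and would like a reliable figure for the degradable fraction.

Run a dephosphorylated portion of your translation beside an untreated one before settling on a figure. Your doublet suggests that lysate kinases have already acted. That can hurry the protein past the intermediate forms that get destroyed and into a protected, hyperphosphorylated form, so direct addition would underestimate the degradable fraction. The evidence comes from a single protein, which makes your own comparison essential.

Incubate one portion with alkaline phosphatase on agarose beads for 30 minutes at 37°C, titrating until only the fastest band remains. Avoid soluble enzyme, which would follow it into the extract. Include a plain-bead mock for heating and adsorption. Spin every portion through a 6 kDa desalting column equilibrated in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.

Mix 2 µL of each, at similar radioactivity, with 18 µL of extract at 25°C. Take 2 µL samples over an hour, including interphase and proteasome-inhibited controls. The degradable fraction is one minus the plateau signal divided by the initial signal, counting every band.

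If treated protein shifts later and disappears more completely across your batches, use its value. If the preparations agree, omit the treatment.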